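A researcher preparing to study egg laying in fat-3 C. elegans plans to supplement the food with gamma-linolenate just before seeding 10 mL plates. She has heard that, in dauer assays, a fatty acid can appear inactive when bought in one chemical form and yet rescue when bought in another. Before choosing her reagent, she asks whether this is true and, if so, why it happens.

Yes, it is true. When mixed into the bacteria at 50 µM, methyl arachidonate reduces dauer formation in daf-7;fat-3 worms at 20°C. Free arachidonic acid supplied identically yields no detectable rescue.

The reason is less clear than the effect: the ester might move across worm membranes more freely, or the acid might be depleted before ingestion by oxidation, bacterial metabolism or escape into the agar. In practice, an inactive free acid is insufficient grounds for excluding a lipid.

Other fatty acids can also show greater activity as esters, which makes a similar difference worth anticipating and checking with gamma-linolenate and egg laying. To check, compare vehicle, free acid and methyl ester with equal replication and, where available, a positive control. For 50 µM over the agar, mix 5 µL of a 100 mM ethanol stock into each plate's food. Follow an ester failure with a dose range and lipid analysis of washed worms. If she buys only one form to begin with, it should be methyl gamma-linolenate.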